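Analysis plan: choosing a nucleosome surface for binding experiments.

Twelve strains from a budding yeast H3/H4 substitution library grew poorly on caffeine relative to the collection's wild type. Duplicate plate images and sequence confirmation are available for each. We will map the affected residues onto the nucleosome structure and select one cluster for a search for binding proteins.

Each substitution will first be integrated into a fresh haploid, with a wild-type control built identically. Library stocks can carry secondary mutations or become diploid yet still mate, so mapping their scores directly could point us to the wrong surface. Before any cross, we will verify ploidy by flow cytometry against haploid and diploid standards. After crossing in the second H3-H4 deletion, we will score several independent isolates with and without caffeine. A residue will enter the map only if its sensitivity recurs and segregates with the allele.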